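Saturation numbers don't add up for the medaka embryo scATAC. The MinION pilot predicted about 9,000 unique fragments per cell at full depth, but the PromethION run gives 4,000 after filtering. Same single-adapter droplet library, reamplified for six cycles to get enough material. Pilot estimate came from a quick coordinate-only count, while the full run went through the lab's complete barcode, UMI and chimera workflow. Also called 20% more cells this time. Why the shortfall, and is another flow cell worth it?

Most likely the 9,000 was an overestimate, because the two runs were counted differently. A quick coordinate count treats chimeras and duplicates with ragged alignment ends as new fragments, and extrapolating from a shallow pilot magnifies that error. I wouldn't buy another flow cell yet.

The extra cells probably explain another part. Spreading the same fragments over 20% more cells takes a mean of 9,000 to 7,500, so that alone isn't enough. Reamplification comes third, since six cycles usually cost little complexity unless the input aliquot was small.

To separate these, run the pilot through the full workflow, downsample the PromethION data to the same reads per cell, and compare the same barcodes. If they agree, the gap came from counting, cell calling or extrapolation. If the PromethION sample has clearly fewer unique fragments, suspect the reamplification. Check losses at each filter too, as extra duplicates suggest a bottleneck, while extra barcode conflicts suggest PCR chimeras or unsplit concatemers. If a filter rejects reads for having the same UMI at both ends, restore those whose insert aligns once and recount. They are normal in single-adapter droplet libraries, probably because strands fold back and copy their own tag, and can make up around half the usable reads.

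Then plot unique fragments against depth for the full run, deduplicating by barcode and coordinates with a few bases of tolerance, since UMIs added during droplet PCR can overcount. As a rough guide, if the second half of the reads added under 15%, stop. If it added over 40% and your clusters need more depth, sequence again, preferably from the original library. For major embryonic cell types, 4,000 is often enough.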